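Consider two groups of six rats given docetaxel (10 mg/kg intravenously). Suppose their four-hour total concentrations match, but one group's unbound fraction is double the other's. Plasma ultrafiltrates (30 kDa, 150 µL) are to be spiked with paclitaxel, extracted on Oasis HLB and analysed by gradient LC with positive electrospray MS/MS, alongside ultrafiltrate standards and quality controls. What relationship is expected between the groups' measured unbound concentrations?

Unbound concentration is total concentration multiplied by unbound fraction, so the true values differ twofold. The question is whether the measurement compresses or exaggerates that ratio.

As a rough estimate, total docetaxel four hours after this dose is 50 to 200 ng/mL. With around 5% unbound, the ultrafiltrate contains about 2 to 10 ng/mL, or 0.3 to 1.5 ng in 150 µL. That is within reach of LC-MS/MS and far below the capacity of an HLB cartridge, so neither sensitivity nor saturation should limit the comparison.

Co-eluting material could alter ionisation, but erasing the difference would require halving the docetaxel-to-paclitaxel response in just one group. The 30 kDa membrane removes proteins and lipoproteins, along with most phospholipids, and extraction removes salts. Any polysorbate 80 from dosing is rapidly hydrolysed in rats and should be much depleted by four hours. Paclitaxel tracks the remaining suppression reasonably well, and the standards share the ultrafiltrate matrix. A residual bias of roughly 10%, mostly common to both groups, is much more plausible than a twofold one.

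Docetaxel can also adsorb to the filtration device, a loss that standards spiked into finished ultrafiltrate would miss. At these low nanomolar concentrations, however, nonspecific adsorption should remove approximately the same fraction across a twofold range. It could lower both absolute values while largely preserving their ratio. Filtering known solutions would quantify that loss if absolute concentrations matter.

The group with double the unbound fraction should therefore show about twice the measured unbound concentration, within ordinary animal and assay variation, despite the matching totals.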